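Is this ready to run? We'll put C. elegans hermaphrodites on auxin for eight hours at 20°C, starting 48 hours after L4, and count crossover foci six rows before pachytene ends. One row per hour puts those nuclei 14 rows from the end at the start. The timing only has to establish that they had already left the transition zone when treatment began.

You are applying a broad average to a narrow group, which tends to make the group look more typical than it is. Colloid chemists meet something similar when doses scaled from long polymers prove far too low for short ones to clump coated beads. Your nuclei do depart from the average. They manage about 0.8 rows per hour in mid-pachytene and 0.57 in late pachytene, so they would start nearer row 11 than row 14.

That would matter if you needed them to have been treated in mid-pachytene. Your claim, however, only requires them to be past the transition zone, which at this age lies over 60 rows from the end of pachytene. Both estimates clear it by dozens of rows, and slower travel widens the margin. Go ahead with the eight hours.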